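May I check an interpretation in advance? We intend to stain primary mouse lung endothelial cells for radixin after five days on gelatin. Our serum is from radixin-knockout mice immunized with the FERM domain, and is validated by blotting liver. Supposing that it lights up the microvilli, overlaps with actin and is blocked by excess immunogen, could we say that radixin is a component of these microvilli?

You would be carrying a validation from one tissue into another, where the balance among related proteins may be quite different. A serum can look specific where its target predominates, yet chiefly detect a homolog where the target is in short supply.

Radixin's FERM domain closely resembles those of ezrin and moesin, and all three link actin to membranes. Hepatocytes are rich in radixin, whereas endothelial cells generally favor moesin. You could therefore be naming radixin on the strength of moesin staining. Excess immunogen would block cross-reactive antibodies as well, so that control cannot decide it.

For your serum this is only a suspicion, but the knockout host doesn't dispel it. Animals missing one family member can make antibodies against the members they keep, and how often is unknown. Blot your five-day cultures beside liver for radixin, ezrin and moesin, starting with 25 µg of lysate and 2–8 ng of purified standards. Then stain wild-type, radixin-null and moesin-depleted endothelial cells under identical conditions. True radixin staining should vanish in the radixin-null cells. Until you see that, say only that the serum labels microvilli.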